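A heavy pellet, obtained by adding calcium to a mild seaweed extract, might be taken for a fine yield of the gelling agent alginate. Much of it can be other material, as sugar analysis reveals. A bulk quantity takes in everything that behaves alike in the procedure, whatever label we give it.

**Worked case**

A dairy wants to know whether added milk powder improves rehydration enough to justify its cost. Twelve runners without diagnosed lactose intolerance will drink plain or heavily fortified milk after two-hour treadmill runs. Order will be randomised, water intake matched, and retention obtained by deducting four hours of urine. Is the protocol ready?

Here too a procedure defines the quantity, and anything it fails to separate swells the answer. All water missing from the urine is the pellet, and stool water is its impurity. Fortification may raise that impurity, so the dairy could pay for an illusory gain. There is no pellet to analyse, however, so the unwanted part must be caught as it leaves.

The protocol needs amending. Following hard exercise, even runners who usually tolerate lactose can malabsorb concentrated milk, and their added stool losses can cancel or reverse its apparent benefit. In both sessions, weigh each runner before and after defecation, with the bladder already empty. Subtract 75–90% of the difference as water, and ask next day about later diarrhoea.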